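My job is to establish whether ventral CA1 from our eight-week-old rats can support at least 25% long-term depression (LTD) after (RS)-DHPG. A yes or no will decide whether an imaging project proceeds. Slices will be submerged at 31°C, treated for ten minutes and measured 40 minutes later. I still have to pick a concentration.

This sounds like a question about capacity, and a dose below saturation understates what any system can do. The usual 100 µM is such a dose, giving only about half-maximal LTD in adult CA1. If I needed the maximum itself, I'd want about 1 mM, with a 3 mM check for dorsal tissue.

But I only need to show that a threshold can be passed. With an EC50 near 70 µM, ventral slices typically lose half their response or more at 100 µM, comfortably beyond 25%. Whatever extra depression a higher dose might bring would leave that yes unchanged. I'll use the ordinary 100 µM for ten minutes.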